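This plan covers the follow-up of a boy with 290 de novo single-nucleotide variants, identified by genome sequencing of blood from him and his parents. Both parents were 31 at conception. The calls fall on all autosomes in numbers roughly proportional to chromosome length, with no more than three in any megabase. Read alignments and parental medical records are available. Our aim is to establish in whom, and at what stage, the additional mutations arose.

A trio call shows only that an allele was seen in the child and missed in the parents' sampled cells. When a dominant clone in a parent's blood has lost a chromosome segment, inherited variants can thus be counted as new, all within that segment. This boy's calls are distributed across every autosome, which a regional loss cannot produce. We will proceed with the standard investigation of a real excess.

First, we will phase calls using nearby informative variants and compare the paternal share with the normal value of about 77%, using a binomial test. Second, we will inspect the boy's allele fractions.

A significant excess from one parent, with fractions around 0.5, will point to that parent's germline. In that event we will analyse mutational signatures, search the records for chemotherapy before conception, and screen that parent for biallelic DNA repair defects. Roughly equal parental shares, with a surplus of fractions below 0.4, will instead suggest mutation after fertilisation. We would then request a second tissue from the boy to assess whether a clone in his blood is responsible.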